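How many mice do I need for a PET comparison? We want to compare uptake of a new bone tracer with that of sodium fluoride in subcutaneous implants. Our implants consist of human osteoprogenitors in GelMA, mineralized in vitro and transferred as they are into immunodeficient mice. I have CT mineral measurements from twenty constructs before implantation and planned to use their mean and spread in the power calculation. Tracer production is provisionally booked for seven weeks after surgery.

Change the production date before calculating anything. Your constructs apparently receive no BMP-2, so their mineral may be mostly resorbed from about week 5. At week 7, both tracers could read near background, and more mice would not help. Preimplantation values cannot describe that target.

Move PET and tissue collection into weeks 1 to 3. If week 7 is unavoidable, add BMP-2 at implantation, accepting that the target becomes bone that may be partly host-derived.

The early window is not firmly established, so follow a small pilot by weekly CT through week 5, using a hydroxyapatite phantom and one threshold. Multiply mineralized volume by mean density, normalize to each implant's baseline, and choose a date before substantial loss. Confirm mineral histologically.

Then measure pilot tracer uptake at that implant age. For two independent groups, 80% power and a two-sided 5% test, you need roughly 16 × (SD/difference)² mice per group. Here SD is the between-mouse standard deviation of uptake, and the difference is the smallest one worth detecting.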